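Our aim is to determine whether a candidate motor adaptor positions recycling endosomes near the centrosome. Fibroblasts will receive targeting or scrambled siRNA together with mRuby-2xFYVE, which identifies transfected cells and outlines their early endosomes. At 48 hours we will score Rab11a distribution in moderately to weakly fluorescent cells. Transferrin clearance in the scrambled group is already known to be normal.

The primary comparison will use mRuby alone as the transfection marker. Through PI3P sequestration, 2xFYVE can resemble Vps34 inhibition and erase the Rab11a cluster in both groups, concealing any knockdown effect. Neither normal clearance nor weak fluorescence excludes this.

We will measure the fraction of Rab11a beside or beneath the nucleus in confocal stacks, locating centrosomes with γ-tubulin. Scrambled cells carrying 2xFYVE will be compared across intensities with untransfected, tag-only and binding-deficient double C215S cells. Probe data will be admitted only at intensities that preserve both clustering and central transferrin accumulation.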